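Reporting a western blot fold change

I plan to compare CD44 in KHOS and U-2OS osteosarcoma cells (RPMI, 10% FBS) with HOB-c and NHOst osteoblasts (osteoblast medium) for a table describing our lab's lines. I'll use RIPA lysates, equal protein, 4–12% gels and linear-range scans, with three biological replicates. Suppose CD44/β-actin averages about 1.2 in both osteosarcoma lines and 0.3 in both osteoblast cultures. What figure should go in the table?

These measurements all come from cultured cells, and CD44 expression can respond to serum and growth on plastic. The osteosarcoma lines might therefore carry more or less CD44 than the tumours they came from. That would matter if you were claiming that CD44 is elevated in patients. Your table describes the lines as your lab grows them, so any expression brought about by culture is part of what you want to record. Each type is in its usual medium, which is also the relevant condition for that purpose.

The figure to enter is about fourfold, since 1.2 divided by 0.3 is 4. Setting the osteoblast mean to 1, list KHOS and U-2OS as about 4 each, and HOB-c and NHOst as about 1 each, with the standard deviation from your three biological replicates.

A suitable legend would read: "CD44 protein, normalised to β-actin, was approximately fourfold higher in KHOS and U-2OS (RPMI, 10% FBS) than in HOB-c and NHOst (osteoblast medium); n = 3."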